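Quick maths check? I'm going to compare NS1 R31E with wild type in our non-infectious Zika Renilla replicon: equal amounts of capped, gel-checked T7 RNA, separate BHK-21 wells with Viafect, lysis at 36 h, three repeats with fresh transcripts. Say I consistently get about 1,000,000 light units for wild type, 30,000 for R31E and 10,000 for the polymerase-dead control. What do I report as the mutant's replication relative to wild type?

The polymerase-dead control measures light produced without replication, including translation of input RNA and substrate background. Subtracting it leaves 20,000 units for R31E and 990,000 for wild type.

The first question is whether the RNAs start on equal terms. A gel checks integrity but not capping, while transcription leftovers can affect both RNA quantification and packaging by Viafect. Input would need to differ by tens of fold to explain the defect, or about threefold to explain the mutant's margin over the dead control. These nearly identical RNAs receive the same treatment, and the result holds with fresh transcripts, so a consistent bias of either size is unlikely. A reading at about 4 hours would confirm comparable input, but the calculation does not depend on having one.

The reagents could also affect the cells. Viafect can cause stress, and T7 reactions produce uncapped and double-stranded RNA that can trigger antiviral responses. However, BHK-21 cells have a weak interferon response, all constructs share these exposures, and the hundredfold wild-type signal over the dead control shows that replication is well supported.

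At the readout, lysis buffer and coelenterazine contribute a shared background that the subtraction removes. Light from neighbouring wild-type wells would not cancel, but about 2% would have to leak across to create the mutant's excess. That is well above what is expected with an ordinary opaque plate.

The value to report is (30,000 − 10,000)/(1,000,000 − 10,000), or about 2% of wild-type replication-dependent luciferase signal at 36 hours, a roughly 50-fold reduction. The uncorrected value is 3%, so the subtraction should be stated. At threefold above the polymerase-dead control, R31E is severely impaired but retains low residual replication.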